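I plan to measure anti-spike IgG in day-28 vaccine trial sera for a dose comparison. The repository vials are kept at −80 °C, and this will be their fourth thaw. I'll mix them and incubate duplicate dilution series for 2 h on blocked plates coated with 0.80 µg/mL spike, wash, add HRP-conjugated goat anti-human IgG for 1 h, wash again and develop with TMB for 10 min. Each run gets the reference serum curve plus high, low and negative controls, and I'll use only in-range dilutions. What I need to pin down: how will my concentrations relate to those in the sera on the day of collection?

Let's follow the IgG from the blood draw. It stays in the serum when the clot forms, and at −80 °C it barely degrades. Each freeze concentrates proteins and salts locally, so we could lose some to unfolding or aggregation. To distort a dose comparison, that loss would need to be substantial or differ between arms. IgG is robust in protein-rich serum, though, and after four thaws we'd expect a change of a few percent at most, as a rough estimate, which is within ordinary assay variation. Thawing also leaves concentration gradients in the vial, but mixing removes them.

On the plate, some antibody stays unbound and weak binders wash away, so we detect only part of the total. The reference serum goes through the same capture, washes, conjugate and TMB, however, so calibration largely accounts for that. Differences in avidity remain part of what a binding assay measures, and would have been there in fresh serum too. Using in-range dilutions keeps us clear of saturation.

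So we should get essentially the concentrations this assay would have given on collection day, in the reference serum's units and within normal assay error, roughly 10–20%. The fourth thaw needs no correction, and the dose comparison can proceed as planned.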